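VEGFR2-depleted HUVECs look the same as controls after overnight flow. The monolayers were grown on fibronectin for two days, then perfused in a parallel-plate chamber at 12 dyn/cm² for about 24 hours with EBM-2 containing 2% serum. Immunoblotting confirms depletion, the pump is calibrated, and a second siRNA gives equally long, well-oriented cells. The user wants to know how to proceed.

Whether HUVEC alignment and elongation require VEGFR2 can depend on the basal medium. Expect knockdown defects in M199, even unsupplemented, and none in EBM-2 with 2% serum. More siRNAs will not resolve this, nor will checking phosphorylation, which persists in EBM-2.

1. Prepare both bases with 2% serum.
2. Equilibrate same-donor control, VEGFR2-depleted and Tie-2-depleted cells in each for four hours.
3. Apply 15 dyn/cm² for 24 hours. Tie-2 loss should impair both responses everywhere.
4. Test the interaction of medium with knockdown to verify this explanation, whose evidence remains narrow.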